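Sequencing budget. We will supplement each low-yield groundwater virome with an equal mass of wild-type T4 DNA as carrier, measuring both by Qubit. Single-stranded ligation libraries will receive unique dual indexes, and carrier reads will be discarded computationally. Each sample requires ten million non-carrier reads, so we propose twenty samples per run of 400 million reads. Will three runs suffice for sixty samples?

Review. Index hopping is the customary objection to multiplexing scarce samples, but the unique dual indexes deal with it.

My concern is that "equal mass" comes from one assay reading two kinds of material. An assay established on the usual form can overlook an altered one. In gene trapping, for instance, primers miss reporter transcripts when an unforeseen splice deletes the stretch they recognise.

Here the altered form is the carrier, whose glucosylated hydroxymethylcytosines probably suppress the dye signal. You would add more than you budgeted for and leave the samples undersequenced.

Expect Qubit to report roughly a third of the T4 present. Although displacement amplification loses this DNA severely, your ligation chemistry retains it fairly well. A nominal 50% carrier could thus take about 75% of reads, leaving five million per sample and requiring six runs. Please dose purified carrier by absorbance, or start with one third of the proposed Qubit mass. The correction is approximate, so confirm the carrier fraction in a shallow pilot before booking three runs.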